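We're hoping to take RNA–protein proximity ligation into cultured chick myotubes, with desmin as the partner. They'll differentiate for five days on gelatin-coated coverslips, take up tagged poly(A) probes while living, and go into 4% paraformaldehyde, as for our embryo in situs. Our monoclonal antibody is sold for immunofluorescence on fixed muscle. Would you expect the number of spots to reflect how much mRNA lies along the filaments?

Both your fixative and your antibody earned their reputations in single-target staining. Those credentials needn't carry over to an assay in which two labels must be linked and amplified, because preparation can reduce that yield while each target remains plainly visible.

The known example is vimentin, where 1% paraformaldehyde gives less ligation signal with mRNA than methanol does, although filaments and probe look alike in both. Crosslinks may get in the way, but that is conjecture. Desmin, chick cells and 4% fixative all lie outside that evidence. I'd suspect too few spots, and an understated association, without being able to say by how much.

Unlike your embryos, these cells are hybridized before fixation, so you can pick the fixative that favours desmin. Split a culture between your method and methanol for 10 minutes plus acetone for 2, both at −20 °C. Image about 30 myotubes per method, then repeat. Each needs untagged probes and a desmin-disruption control that you've confirmed works. Check that methanol preserves probe volume and filament structure. If it does, and gives more specific ligation spots per probe volume, switch to it, even if the two desmin stains are indistinguishable.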